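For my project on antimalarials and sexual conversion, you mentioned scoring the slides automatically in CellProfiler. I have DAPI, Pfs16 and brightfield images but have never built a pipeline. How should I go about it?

Build a pipeline that finds parasites by DAPI, then asks which are Pfs16 positive. Start with about 20 fields, including positive and secondary-only controls, saved as single-channel TIFFs at fixed exposures.

Use Metadata to extract sample names and NamesAndTypes to assign channels. In Test Mode, add IdentifyPrimaryObjects on DAPI with Otsu thresholding, measuring a few rings and schizonts to set the diameter range. Set a minimum threshold so empty fields stay empty, and merge neighbouring nuclei with SplitOrMergeObjects so each schizont counts once.

Next, enlarge the objects a few pixels with ExpandOrShrinkObjects, run MeasureObjectIntensity on Pfs16, and use FilterObjects to keep those brighter than the asexual parasites in your controls. Intensities are scaled from 0 to 1, so Fiji cutoffs won't transfer directly. Finish with OverlayOutlines, SaveImages and ExportToSpreadsheet.

Use brightfield just for checking pigment and debris at first, as it segments poorly. If you need red cell counts for parasitaemia, Cellpose usually handles it better.

Before running the batch, compare against a few hundred hand-scored parasites, including treated ones, because dead, pyknotic forms still take up DAPI. Then lock the settings and aim for 1,000 parasites per sample. Report positive and total counts alongside the percentage, since killing asexuals raises it without any extra conversion.

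If you treat rings with DHA and stain within that cycle, Pfs16 positivity may rise without more gametocytes developing, so confirm any increase by counting D-shaped or elongated forms on day-4 Giemsa smears. Pfs16 remains a reasonable readout in the following cycle.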